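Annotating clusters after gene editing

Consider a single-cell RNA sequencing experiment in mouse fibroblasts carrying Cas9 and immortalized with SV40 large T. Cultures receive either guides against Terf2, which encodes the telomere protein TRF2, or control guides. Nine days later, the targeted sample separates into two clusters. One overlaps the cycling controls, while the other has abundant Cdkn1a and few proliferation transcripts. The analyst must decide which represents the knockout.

A cell immortalized with large T ordinarily retains its p53 gene. The protein is inhibited, yet severe, lasting damage can still induce its targets and end cell division. The noncycling cluster is thus the likelier knockout. An analyst who equates large T with p53 loss might discard it as stressed debris and study cells that escaped editing.

To assign the clusters, verify the line's Trp53 status and confirm TRF2 depletion in a parallel culture. Guide detection alone does not prove a knockout. Sum counts by cluster within each biological replicate, compare each cluster with control cells, and rank genes from most induced to most repressed. Test that ranking against Hallmark p53 and senescence gene sets. Inspect Mdm2 and Gdf15 individually, because Cdkn1a can also respond to other pathways. Finally, grow colonies from the targeted culture and check whether they retain TRF2.

Support for this expectation is limited and comes from bulk measurements, so the size of the shift must be measured locally. Coordinated induction indicates p53 activity, although proving dependence requires removing p53 itself.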